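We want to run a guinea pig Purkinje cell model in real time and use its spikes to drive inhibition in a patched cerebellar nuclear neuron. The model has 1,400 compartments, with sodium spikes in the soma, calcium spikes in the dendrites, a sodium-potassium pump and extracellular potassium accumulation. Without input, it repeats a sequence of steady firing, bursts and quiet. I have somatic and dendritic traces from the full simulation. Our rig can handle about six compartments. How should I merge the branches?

Reserve one compartment for keeping the soma and dendrites apart. Merging branches shortens the tree, and an excitable Purkinje dendrite placed too near the soma tends to start bursting immediately, erasing steady firing. Correcting membrane area or adding dendritic load does not restore that distance.

1. Leave the soma as it is. Merge the tree into three consecutive cylinders, each with radius √(Σrᵢ²) and length Σ(lᵢrᵢ)/Σrᵢ, using the radii and lengths of its branches.
2. Put a long, thin coupler between the soma and this chain, carrying the dendrites' active and passive properties. Start at 400 µm long and 3 µm in diameter. Use smooth-dendrite capacitance for it and its dendritic neighbor, and spiny-dendrite capacitance for the outer two.
3. Calculate C as original dendritic area over reduced dendritic area, including the coupler. Multiply dendritic capacitance, calcium shell depth, and channel, pump and exchanger densities by C.
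4. Spend most of your effort tuning the coupler at your own axial resistivity, recalculating C each time. Higher resistivity generally calls for less length. Lengthen it if bursts begin immediately. If bursts vanish, search both longer and shorter values, because either extreme can remove them. Accept only dimensions that preserve all three phases.
5. Adjust potassium accumulation to match the duration of steady firing. Begin with its rate coefficient divided by C, and expect to go somewhat lower. Multiplying it by C would shorten that phase.
6. Compare voltages at both sites. Dendritic calcium spikes should be absent during steady firing and appear once per burst. If the pump drives your cycle, blocking it progressively should take both models through continuous bursting into depolarization block.

Support for this recipe is qualitative and comes from one hand-tuned model, so let your own traces decide the dimensions. The coupler is not anatomical, so test synaptic responses before giving the model any inputs.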